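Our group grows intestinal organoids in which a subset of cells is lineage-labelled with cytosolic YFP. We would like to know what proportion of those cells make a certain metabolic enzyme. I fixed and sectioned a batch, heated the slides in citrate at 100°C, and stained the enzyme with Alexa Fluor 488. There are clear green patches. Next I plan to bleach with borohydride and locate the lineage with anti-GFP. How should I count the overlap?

A green image is the sum of your dye, autofluorescence and whatever YFP is still working. That last contribution can be large. In fixed larval zebrafish retina, hot citrate knocks out GFP, whereas YFP can persist through both heating and borohydride. Your patches might therefore be the lineage label itself. Since anti-GFP recognises YFP, you could get near-perfect overlap by detecting one protein twice.

Whether this applies to organoids is uncertain, and accounts from other labs are inconsistent. Find out by viewing a labelled section with no antibodies, first untreated and then after each treatment, at the exposure used for the enzyme. Process reporter-free organoids alongside it to establish background.

Unless the YFP disappears into that background, give it the green channel for the whole experiment and stain fresh sections for the enzyme in far-red. Set your positivity threshold on YFP organoids stained without the primary. Then divide the number of YFP cells above that far-red threshold by the total number of YFP cells. Leave the existing images out of this count.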